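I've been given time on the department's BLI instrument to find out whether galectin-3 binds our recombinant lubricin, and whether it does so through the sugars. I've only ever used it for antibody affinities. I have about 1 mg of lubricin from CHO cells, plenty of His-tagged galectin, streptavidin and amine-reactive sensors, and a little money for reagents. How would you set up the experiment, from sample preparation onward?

I'd immobilise biotinylated lubricin on streptavidin sensors, keep galectin-3 in solution, and test sugar dependence with lactose and glycosidases. CHO cells mainly make sialylated core 1 O-glycans, which galectin-3 binds poorly, so weak binding wouldn't rule out an interaction with native lubricin.

Label 200 µg in PBS with a fivefold molar excess of NHS-PEG4-biotin for 30 minutes, then desalt. Split it into mock, broad-specificity sialidase, and sialidase plus O-glycosidase digests, and incubate overnight at 37°C without denaturant. Peanut agglutinin binding should rise after sialidase and fall after the double digest. Biotinylate some asialofetuin as a positive control.

Use PBS with 0.05% Tween 20 throughout, and exchange the galectin into it to remove any storage lactose. Load lubricin at 5 to 10 µg/mL to similar responses, then block with biocytin. Run twofold galectin dilutions from 20 to 0.3 µM, allowing 60 seconds for baseline and 300 each for association and dissociation. Subtract unloaded sensors at each concentration, adding 0.1% high-purity BSA if they bind much.

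Repeat one concentration with 50 mM lactose, using sucrose as its control and matching the baseline buffers. Inhibition by lactose alone, plus loss of binding after the double digest, makes a strong case for the sugars. Lactose also regenerates the sensors gently.

Galectin-3 self-associates on multivalent ligands, so skip your usual 1:1 kinetic fit and report an apparent steady-state KD if binding approaches saturation.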